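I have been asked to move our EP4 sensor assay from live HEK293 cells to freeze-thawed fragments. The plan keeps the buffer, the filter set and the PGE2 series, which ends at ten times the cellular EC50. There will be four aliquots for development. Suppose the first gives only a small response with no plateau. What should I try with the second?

I would have changed the material while inheriting the doses. If binding depends on the state of the material, a small signal may simply mean that few receptors are occupied. With a 30-fold shift, my top dose would give a quarter of the maximum, and I could discard working fragments as damaged.

Prostanoid receptors can lose affinity on fragmentation, whatever care goes into matching buffers. The cause is unknown and labs disagree, so I'll treat a 10- to 30-fold higher EC50 as an estimate to test.

First I'll inspect raw baselines, since more agonist may not rescue an already active sensor. Then I'll apply A, ten times the cellular EC50, followed by a saturating dose. Their response ratio f gives EC50 = A(1 − f)/f for a Hill slope of one. I'll centre the third aliquot's series there, with intact cells alongside, and make sure both curves level off.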